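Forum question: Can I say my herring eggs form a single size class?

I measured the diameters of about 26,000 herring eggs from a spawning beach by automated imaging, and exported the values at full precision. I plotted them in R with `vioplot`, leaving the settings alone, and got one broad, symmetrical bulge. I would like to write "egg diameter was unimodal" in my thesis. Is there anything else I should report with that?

Best answer: That figure cannot support the sentence yet. Default `vioplot` can draw one bulge for two equal groups about 2.5 within-group standard deviations (SD) apart, even with tens of thousands of values. The likely reason is oversmoothing. Equal Gaussian groups of spread σ, smoothed with Gaussian bandwidth h, keep two peaks only when they are more than 2√(σ² + h²) apart. Packages differ, so a textbook bandwidth will not tell you what yours did.

1. Most importantly, run `diptest::dip.test(x)`. A small p-value is evidence against one mode, whatever the violin shows. Use your full-precision export, since heavy rounding distorts the test.

2. Redraw the diameters with `DataVisualizations::MDplot`, whose Pareto density estimate needs no tuning. Compare it with `geom_violin` or a finely binned histogram.

3. Overlay a Gaussian centred on the median, with SD equal to IQR/1.349. Shoulders or a flattened top suggest a mixture but do not prove it.

4. Check any feature against the quantiles, the observed range and D'Agostino's skewness test. Smoothers can understate skew or spill past hard limits, and Pareto estimates can exaggerate small ripples.

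5. Simulate 26,000 values from one group, and from two groups 2 to 3 SD apart. Apply the same functions, repeating the test about 100 times per setting, to learn what you could detect. The rough threshold above rests on visual judgements of large, equal Gaussian groups in particular software versions. Unequal groups or fewer eggs will probably need a wider gap.

Name the test and plotting function in your thesis. If nothing turns up, write "no evidence of multimodality" and give the detectable separation. Even then, avoid claiming a single size class, because equal Gaussian groups less than 2 SD apart really do have only one peak.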